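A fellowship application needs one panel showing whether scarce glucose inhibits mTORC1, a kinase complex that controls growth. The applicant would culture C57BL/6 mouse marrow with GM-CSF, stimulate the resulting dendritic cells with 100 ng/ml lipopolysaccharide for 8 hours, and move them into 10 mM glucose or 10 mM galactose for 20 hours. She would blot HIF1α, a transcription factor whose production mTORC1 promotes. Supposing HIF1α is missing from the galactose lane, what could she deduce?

Work backwards from the missing band. It would prove mTORC1 inactive only if HIF1α could never disappear while mTORC1 was working. Yet in these stimulated dendritic cells, galactose prevents HIF1α accumulation with mTORC1 still active and the energy sensor AMPK still off. Low glucose also prevents it, but turns AMPK on and mTORC1 off. Opposite signalling states thus give the same empty lane.

Two requirements follow. First, the treatment must be real shortage, so she should use 10, 5, 2, 1 and 0 mM glucose in glucose-free RPMI with 10% dialysed serum, adding no other sugar. Second, she needs closer readouts: phosphorylated S6 kinase and S6 for mTORC1, and phosphorylated acetyl-CoA carboxylase for AMPK. She should verify viability and define the off signal with 20 nM rapamycin, an mTORC1 inhibitor.

"What keeps mTORC1 going on galactose, and would the answer change my design?" she asks.

The cause is unsettled. Increased respiration might supply enough energy, or sugar intermediates might satisfy upstream sensors. Either way, galactose conceals the response she wants, so she should build the panel from the glucose series.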